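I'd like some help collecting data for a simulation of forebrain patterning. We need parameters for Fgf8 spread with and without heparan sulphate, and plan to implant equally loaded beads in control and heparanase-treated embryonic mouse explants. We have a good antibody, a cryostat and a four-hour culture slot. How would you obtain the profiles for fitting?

You're starting two systems alike and then leaving each to alter its own conditions. Much can rise and fall in that time without showing at the finish. Insect breeders meet this when moist feeds in one room heat up on different schedules but match at harvest, so that nutrition gets all the credit for differences in larval growth.

Equal loading is your shared room. In treated forebrain, the gradient is above control at one hour, below it at two and almost absent at four. Fitting the last profile would build too little spread into your simulation.

The beads themselves change, losing about half their signal in treated tissue while control beads hold steady. So fix both groups in parallel at one, two and four hours. For each explant, measure a thin band just inside the bead's edge, taking a shorter exposure for all groups if it saturates. Measure tissue separately in 10 µm rings to about 200 µm, and subtract blank-bead backgrounds. Compare the beads first, then take your tissue comparison from times when they match.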